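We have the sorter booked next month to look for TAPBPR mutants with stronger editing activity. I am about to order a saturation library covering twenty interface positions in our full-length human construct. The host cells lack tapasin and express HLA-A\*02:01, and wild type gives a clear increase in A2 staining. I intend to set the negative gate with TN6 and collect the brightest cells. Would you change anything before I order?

Yes, build the library with the HLA-G transmembrane domain replacing TAPBPR's anchor and tail. Your present construct stays mostly intracellular, where even TN6 rescues A2 despite losing binding to folded MHC-I, probably by helping nascent molecules. Bright cells could therefore carry poor editors. The replacement lets TAPBPR reach the surface and makes rescue TN6-sensitive.

Support comes from a single cell line, so pilot both backbones, computing (TN6 − vector)/(wild type − vector). Expect a high value with yours. Order the chimeric library only if its wild type rescues and its TN6 scores near zero.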